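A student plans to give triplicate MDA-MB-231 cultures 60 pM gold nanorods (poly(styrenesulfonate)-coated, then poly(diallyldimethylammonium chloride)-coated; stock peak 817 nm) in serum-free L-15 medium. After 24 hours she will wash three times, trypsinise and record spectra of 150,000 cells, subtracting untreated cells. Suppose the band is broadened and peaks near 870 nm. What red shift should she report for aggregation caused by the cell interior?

Subtracting 817 from 870 gives 53 nm, but that compares rods in their stock liquid with rods that have experienced medium, cell surfaces and cell interiors.

The medium worries me most. The outer polycation keeps the rods apart largely by charge, and L-15 has enough salt to shrink the screening length below a nanometre. Its phosphate can associate with the coating, its cysteine can bind exposed gold, and there is no serum to supply a protective protein layer. Even at 60 pM, rods collide many times in 24 hours, so substantial clumping before uptake is likely and could explain most of the shift. Clumps also settle onto cells, where cationic material can survive washing and trypsinisation. Subtracting untreated cells corrects none of this.

Separately, the higher refractive index inside cells could shift even isolated rods by roughly 10 to 20 nm.

She should report about 53 nm as the total shift of cell-associated rods, with no value yet assigned to intracellular aggregation. She needs spectra of rods in cell-free L-15, ideally also conditioned medium, over 24 hours, including resuspended sediment. If those broaden and shift, she should stabilise the rods, for example by precoating with serum protein, then repeat, confirming internalisation and allowing for refractive index.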